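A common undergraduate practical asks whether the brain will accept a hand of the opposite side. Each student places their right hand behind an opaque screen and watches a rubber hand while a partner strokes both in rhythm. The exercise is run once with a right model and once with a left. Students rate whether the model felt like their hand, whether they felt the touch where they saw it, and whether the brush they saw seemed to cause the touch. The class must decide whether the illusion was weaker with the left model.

A hasty report that treated the two sets of ratings as independent groups would misstate the uncertainty, because every student supplies both. The usual paired analysis of an illusion score deals with this.

Before forming that score, consider whether its items belong together. When the real hand lies in view beside the model, people can feel touch on both hands even with a wrong-sided model that they scarcely own. In that arrangement, ownership must be tested alone, since adding dual-touch ratings can conceal its decline. Here the real hand is behind a screen. Touch is felt mainly on the rubber hand, and the questions ask about that relocation, so the conventional score is appropriate.

Average the three ratings for each student under each condition. Subtract the left-model score from the right-model score, and find the mean, m, and standard deviation, s, of these differences. For n students, t = m/(s/√n), with n − 1 degrees of freedom. Report m with its confidence interval. A reliably positive value indicates a weaker illusion with the left model.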